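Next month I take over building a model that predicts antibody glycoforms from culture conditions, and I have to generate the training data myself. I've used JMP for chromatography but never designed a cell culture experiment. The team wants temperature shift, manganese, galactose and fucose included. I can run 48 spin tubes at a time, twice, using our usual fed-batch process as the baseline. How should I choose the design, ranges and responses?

Use JMP Custom Design to build an I-optimal response surface with all main effects, two-factor interactions and quadratics. For round one, I'd allocate 34 design tubes, six center points, four unchanged baseline cultures and four sugar checks. In round two, use about 32 to augment the design, six to repeat controls and ten as untouched prediction tests, with round as a block.

Dose the sugars as shares of each sugar feed, because boluses on top of full glucose can look inactive. Replace 0 to 60% of the glucose by mass with galactose and 0 to 33% with fucose, constraining their sum below 85%. More fucose can cost titer, and both ranges should shrink if glucose runs out. The benefit varies between labs and may reflect dose or timing, so give the check tubes the center point doses on top of full glucose and compare before round two.

Start with shift temperatures of 32, 34.5 and 37°C and added manganese of 0 to 2 µM. Fix the start of supplementation around day 4 and the shift around day 5. Expect a modest effect from fucose, since CHO antibodies are already mostly fucosylated. If the team wants lower fucosylation, substitute 0 to 50 µM peracetylated 2-fluorofucose.

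Temperature belongs to the incubator, so mark it as hard to change and swap incubator assignments between rounds. With only two incubators, use two temperatures and drop that quadratic.

Measure individual glycans at harvest, then model galactosylation, complex afucosylation (total minus high mannose) and high mannose on a logit scale, or use log ratios for the whole profile. Record titer, viable density, viability, glucose, lactate, ammonium and osmolality, and freeze day 7 and 10 supernatants.

Unlike chromatography, much of your noise will come from inoculum and evaporation, so use one seed pool per round, randomize positions and weigh the tubes. Confirm predictions in a bioreactor before applying them there.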